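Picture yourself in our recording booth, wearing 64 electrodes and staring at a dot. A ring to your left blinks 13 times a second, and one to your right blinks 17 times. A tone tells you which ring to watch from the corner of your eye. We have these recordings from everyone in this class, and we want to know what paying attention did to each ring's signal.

Where would you look? The left ring drives the right scalp hardest, yet attention can make its difference over the left scalp. Pick the strongest electrodes, even from both conditions combined, and you may miss it. We don't know how often that happens, so search both sides. Subtract ignored from attended at every electrode, and add neighbouring, same-signed t-values that pass threshold into clusters. Now randomly flip the signs of people's whole maps a thousand times. Believe a cluster whose magnitude beats the biggest shuffled cluster 97.5 percent of the time, since we're testing two rings.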